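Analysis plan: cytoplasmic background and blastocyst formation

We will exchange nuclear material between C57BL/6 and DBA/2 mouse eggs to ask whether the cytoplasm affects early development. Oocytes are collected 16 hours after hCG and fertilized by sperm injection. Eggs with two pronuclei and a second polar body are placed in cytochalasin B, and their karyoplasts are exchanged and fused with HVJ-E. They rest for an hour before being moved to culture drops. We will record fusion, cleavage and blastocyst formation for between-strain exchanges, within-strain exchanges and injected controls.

We considered whether the rest after fusion could cost us embryos. That concern arises when spindles are moved between unfertilized metaphase II oocytes. Aspiration and fusion, even with HVJ-E, can activate those cells, so meiosis may resume while they wait for sperm. Injecting first and exchanging spindles immediately can help, although laboratories report mixed results, and anyone adopting that order should check it against their own.

Our eggs already have two pronuclei and a second polar body when manipulation begins. They have been fertilized and have completed meiosis, so there is no arrest left to break. We will keep the usual schedule, including the rest.

The primary outcome is the number of blastocysts divided by the number of successfully fused zygotes. We will analyze it by logistic regression with terms for nuclear strain, cytoplasmic strain, their interaction and session. Comparing within-strain exchanges with injected controls will estimate the cost of manipulation. Fusion failure, lysis and cleavage will be reported separately for each group, with 95% confidence intervals.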